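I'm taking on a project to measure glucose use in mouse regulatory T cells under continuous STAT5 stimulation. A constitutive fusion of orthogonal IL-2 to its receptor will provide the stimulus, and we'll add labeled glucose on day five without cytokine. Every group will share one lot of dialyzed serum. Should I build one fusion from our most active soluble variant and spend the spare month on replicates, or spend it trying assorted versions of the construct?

Variable unlabeled glucose from serum is the familiar hazard in tracing, but a single dialyzed lot takes care of that. I'm less comfortable treating activity in solution as a promise of continuous activity after fusion. Continuous signaling needs a continuing supply of usable receptors, and a tightly binding partner present from the moment of synthesis may deplete that supply by driving internalization. This account is plausible but unconfirmed.

For me, the tightly binding partner would be our favorite IL-2. If it left STAT5 nearly silent, my supposedly stimulated cells would have the metabolism of deprived ones. I would underestimate what STAT5 does to glucose use, and each extra replicate would repeat the error. A bright reporter wouldn't warn me, because it doesn't measure receptor abundance.

The month should go to comparing constructs. Tethering doesn't make all variants equivalent, and here it can turn the potency order upside down. The evidence is too slim to say that weaker is always better, so I'll cover a range, including selective ligands roughly a hundredfold less potent in solution. I'll vary the linker at the same time, using CD25-derived and glycine-serine versions of 15–26 residues.

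With starved and fed cultures for reference, I'll check phospho-STAT5 at 15–18 hours after transduction and about day three. Then I'll divide each reporter-positive fraction on day five of withdrawal by its day-one value, confirm the leaders by Bcl-2 and dye dilution, and do the tracing with the fusion that sustains the cells best.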